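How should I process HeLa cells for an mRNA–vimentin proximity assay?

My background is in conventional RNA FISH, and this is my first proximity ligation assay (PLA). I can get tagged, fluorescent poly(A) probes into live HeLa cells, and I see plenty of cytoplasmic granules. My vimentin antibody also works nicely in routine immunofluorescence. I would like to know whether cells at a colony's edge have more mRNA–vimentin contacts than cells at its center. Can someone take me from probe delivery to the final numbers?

**Best answer**

The FISH habit to drop is reaching automatically for paraformaldehyde (PFA). Your probes have found their targets before you fix, so cater to the protein. With vimentin, methanol followed by acetone tends to yield more PLA signal than 1% PFA, and the feared loss of probe signal isn't apparent. Switching the PFA buffer to BRB80 doesn't rescue it.

1. Return the loaded cells to growth medium for 15 minutes.
2. Immerse them in methanol for 10 minutes, then acetone for 2 minutes. Neat solvents at −20 °C and three PBS rinses afterward are customary.
3. Process sister coverslips with 1% PFA in PBS for 10 minutes, then 0.2% Triton X-100 for 5 minutes. This is also the recipe to use if you ever detect F-actin through phalloidin, whose binding methanol ruins.
4. Titrate your antibodies in the PLA, starting at one half to one twentieth of your staining concentration.
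5. Give each fixative two controls. Probes lacking the tag should show no more than about 0.2% overlap. Disassembling vimentin beforehand with 6 mM acrylamide for 4 hours should remove nearly all puncta.
6. Collect full-depth stacks of about 30 cells per fixative. Divide each cell's puncta by its probe volume, and also find the percentage of that volume overlapping PLA signal. Around 10% is a reasonable ballpark, though partial labeling makes it only a relative figure.
7. Repeat the experiment, then use the fixative with the strongest specific signal for your edge and center measurements. Make sure probe volume holds up and the filaments remain intact.

Please don't replace that comparison with a quick look at your staining. Both preparations can look equally good and still give different PLA counts.

The cause is unknown, and the evidence covers little ground: other antibodies may behave differently, and it says nothing about 4% PFA. Your sister coverslips will show how much it matters for you.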